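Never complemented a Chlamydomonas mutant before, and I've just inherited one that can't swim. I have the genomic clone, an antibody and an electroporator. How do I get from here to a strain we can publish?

Electroporate the genomic clone with a selectable marker, screen for swimmers, and show that the protein is back in several independent lines. First streak the mutant to single colonies, confirm its lesion, and check whether its flagella are missing or paralyzed. Make sure the clone covers the whole gene, ideally with about 1 kb upstream and the entire 3' UTR.

- Grow cells in TAP under light to 1 to 3 million per mL. Walled strains need autolysin treatment or a multipulse square-wave protocol for good efficiency.
- Linearize the clone outside the gene. Use about 1 µg with 100 to 300 ng of an aphVIII cassette, or a hygromycin marker if the strain already resists paromomycin, as CLiP mutants do.
- Concentrate cells 100-fold in TAP with 40 mM sucrose, and chill 250 µL with DNA in a 4 mm cuvette. For an exponential pulse, start near 800 V and 25 µF. Include marker-only and no-DNA controls.
- Recover overnight in 10 mL of TAP with sucrose in dim light, then plate on 10 µg/mL paromomycin. Wall-less cells plate better with starch. Expect colonies in about a week.
- Pick 200 or so into 96-well plates and look for swimming under a dissecting microscope. Only a minority will have integrated the intact gene.

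Restreak the swimmers and confirm by PCR that they carry both the transgene and the original lesion, which excludes contaminants and true revertants. For publication, take three independent lines and compare them with wild type, mutant and a marker-only transformant by western, swimming speed and beat frequency. Blot isolated flagella if the protein belongs there. Retest after a month, since transgenes can silence, and cryopreserve early.

If nothing swims, put the marker on the same plasmid, and enrich by sampling the top of an unshaken tube, keeping one line per transformation. If the protein returns without motility, suspect a second mutation and backcross to wild type.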